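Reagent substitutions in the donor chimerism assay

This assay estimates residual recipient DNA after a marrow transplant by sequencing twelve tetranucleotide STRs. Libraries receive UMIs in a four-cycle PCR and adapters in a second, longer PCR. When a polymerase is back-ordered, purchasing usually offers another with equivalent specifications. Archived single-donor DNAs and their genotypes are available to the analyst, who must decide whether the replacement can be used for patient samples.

1. Treat any new barcoding polymerase as requiring fresh stutter thresholds. Proofreading enzymes with DNA-binding domains can still slip at different rates. Allow for roughly double the stutter if SuperFi II replaces Phusion Hot Start II.
2. Prepare the archived DNAs with the current and proposed barcoding enzymes, using one adapter enzyme throughout. This isolates the short first PCR, whose enzyme can influence raw stutter more than that of the longer one.
3. Confirm that enough reads are assigned to STRs, because some polymerases perform poorly with the scarce enzyme and primers used in barcoding.
4. Divide n−1, n+1 and other erroneous reads separately by each locus's assigned total. Separate counts distinguish slippage from substitutions, which are what fidelity ratings predict.
5. Repeat the calculation after consensus, keeping families with three or more reads. Expect the relative difference to persist, since early slips can win a family's vote and resemble recipient DNA.
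6. Derive thresholds from these measurements and renew them with each lot. The doubling is only a planning estimate from limited evidence, and lots may differ.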